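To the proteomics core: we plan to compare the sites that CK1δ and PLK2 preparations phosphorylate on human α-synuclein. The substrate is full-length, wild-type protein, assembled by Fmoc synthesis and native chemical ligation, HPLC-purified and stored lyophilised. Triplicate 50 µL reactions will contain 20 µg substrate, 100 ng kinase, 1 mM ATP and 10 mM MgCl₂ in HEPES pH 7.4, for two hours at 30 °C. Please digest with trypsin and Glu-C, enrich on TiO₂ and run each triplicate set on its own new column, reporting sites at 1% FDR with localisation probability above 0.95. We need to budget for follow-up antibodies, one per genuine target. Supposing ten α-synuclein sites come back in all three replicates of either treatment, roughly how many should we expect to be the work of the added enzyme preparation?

We are asking whether phosphate could appear on this protein without the enzyme preparation putting it there. With substrate purified from cells, we would worry about sites already occupied. Ours is chemically synthesised wild-type protein, so it has never met a kinase and no phosphorylated residues were built in. ATP and magnesium alone will not appreciably phosphorylate it in two hours at 30 °C.

Could synthesis leave something that looks like phosphate? Sulfonation of serine or threonine adds nearly the same mass and can occur during Fmoc deprotection, but its usual source is the sulfonyl protecting group on arginine, and α-synuclein contains no arginine. Carryover between treatments is addressed by giving each set a new column. TiO₂ will also retain the acidic C-terminal peptides, but binding alone does not give them the added mass needed for a phosphosite call.

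Next we consider identification errors. A 1% FDR does not translate exactly into an error rate for these ten sites, and a misplaced phosphate can recur across replicates. Still, localisation above 0.95, two proteases and detection in all three reactions make it unlikely that more than an occasional assignment is wrong.

Is ten implausibly many? The protein has 18 serines, threonines and tyrosines, it is disordered and accessible, and enrichment after a long incubation can reveal sites of very low occupancy. Some might be the work of a kinase that copurified with CK1δ or PLK2, but that would still be the added preparation, which is what we were asked to count. Whether each site matters in cells is a separate question.

We should therefore expect essentially all ten to be the work of the added preparation, with perhaps one misassigned position. We can be quite confident of that and budget for ten antibodies.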